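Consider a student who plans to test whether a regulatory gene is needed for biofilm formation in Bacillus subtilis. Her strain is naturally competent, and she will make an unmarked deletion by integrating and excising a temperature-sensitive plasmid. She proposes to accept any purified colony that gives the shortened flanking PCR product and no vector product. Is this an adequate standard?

The standard is incomplete. Such a clone can carry the gene at another location, unseen by either reaction, and expression from there could hide a biofilm defect. This outcome is unexplained and has been observed only in passing, but it is inexpensive to look for.

The first test to try is PCR with two gene-specific primers inside the deleted segment. Parental DNA checks the primers, a blank checks for contamination, and an unrelated locus checks each candidate's DNA. Candidates still positive after restreaking and fresh extraction are discarded. She should accept only clones that meet her original criteria and lack the internal product with valid controls.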